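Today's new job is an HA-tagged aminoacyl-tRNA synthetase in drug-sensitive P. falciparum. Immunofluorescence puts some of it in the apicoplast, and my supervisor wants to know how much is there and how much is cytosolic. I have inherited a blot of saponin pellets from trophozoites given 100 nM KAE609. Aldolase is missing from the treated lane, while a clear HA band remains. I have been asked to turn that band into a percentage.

I cannot call that band apicoplast protein yet. Aldolase leaves readily, whereas a different cytosolic enzyme may need 1 µM to leave fully. Quantifying this blot could exaggerate the organellar share, and an aldolase correction would fix nothing.

So I need a repeat with vehicle, 100 nM and, crucially, 1 µM. Each aliquot gets 2 h, using about ten million infected cells synchronized to 30–34 h in normal-sodium medium. Saponin, from a lot verified for drug-dependent aldolase release, goes straight in to 0.05%. After two PBS washes, I'll dissolve the pellets in 2% SDS and load equal parasite equivalents. Lingering aldolase would send me back to staging and saponin before dose.

My number will be HA/EXP2 at 1 µM divided by HA/EXP2 in vehicle. If it is below the 100 nM value, I'll look for a plateau before reporting it.

Support for 1 µM comes from just one enzyme, so ideally I'll show that leaderless synthetase washes out entirely. I also need a soluble apicoplast marker, since EXP2 cannot reveal ruptured organelles.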